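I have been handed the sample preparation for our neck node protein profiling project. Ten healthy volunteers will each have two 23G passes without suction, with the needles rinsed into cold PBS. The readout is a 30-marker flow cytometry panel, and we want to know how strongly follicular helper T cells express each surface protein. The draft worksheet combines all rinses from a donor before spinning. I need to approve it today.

Does combining the tubes cost me anything? It would if I were measuring dissolved proteins. Those are heavily diluted by rinsing and tend to be recovered poorly on the first pass, so I would keep the second pass's first flush apart. But every protein on this panel is measured on cells, and spinning recovers cells from the extra buffer. Pooling simply gives me more events. I will approve the worksheet: combine each donor's rinses, pellet, count, stain, and gate on live follicular helper T cells as usual.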